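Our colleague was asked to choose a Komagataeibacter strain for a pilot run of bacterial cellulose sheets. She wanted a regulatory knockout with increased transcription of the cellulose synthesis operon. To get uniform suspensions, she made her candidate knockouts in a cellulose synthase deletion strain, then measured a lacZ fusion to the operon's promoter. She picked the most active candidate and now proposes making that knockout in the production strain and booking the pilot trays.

Screening in a nonclumping parent is common practice, but it ranks the knockouts in cells that cannot make the product. A synthesis defect can change a regulator's influence on the promoter, so her winner might do almost nothing once the synthase is present. Support for this concern is limited and comes from another organism, but checking is cheaper than a failed pilot.

Before booking, she should assay each shortlisted regulator in four reporter strains: the production parent, its regulator knockout, the synthase mutant and the double mutant. All should grow together in static culture, as in the trays. She should harvest sheet and liquid together and homogenize them. Since cellulose disperses poorly, she will probably need thorough lysis and normalization to lysate protein for every strain.

Next, she should calculate ratios and absolute gains within each background and test their interaction with a two-way ANOVA of log activity. Any gain seen only without synthase needs confirming in fresh constructs and gives no reason to scale up.

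The choice should follow the ranking in cellulose-producing cells. She should then weigh dried sheets, because higher transcription does not guarantee higher yield.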